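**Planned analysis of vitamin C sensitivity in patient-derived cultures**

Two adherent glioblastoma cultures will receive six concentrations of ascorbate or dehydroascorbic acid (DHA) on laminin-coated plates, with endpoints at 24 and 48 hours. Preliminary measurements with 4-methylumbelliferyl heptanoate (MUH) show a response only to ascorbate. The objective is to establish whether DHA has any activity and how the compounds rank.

Because total esterase activity can conceal a DHA-induced deficit in cells, every well read with MUH will then be fixed and stained for protein with sulforhodamine B (SRB). Companion wells will be imaged for counts from before dosing.

Both assays will be reported at each concentration as 100 × (treated − blank) / (untreated − blank). Wherever SRB and counts decrease without MUH, those two will determine activity and ranking. Agreement between assays for ascorbate will not count as validation for DHA. Evidence for the mismatch is limited, so each culture will be assessed separately.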